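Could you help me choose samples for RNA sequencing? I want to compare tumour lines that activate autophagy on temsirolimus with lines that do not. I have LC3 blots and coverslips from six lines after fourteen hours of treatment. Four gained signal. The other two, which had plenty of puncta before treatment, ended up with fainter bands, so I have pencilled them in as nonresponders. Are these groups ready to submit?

Hold the submission, because those two lines may be responding strongly. Where basal flux is high, mTOR inhibition can accelerate autophagosome clearance beyond formation and drain LC3. Your comparison would then have responders on both sides.

Establish each line's direction with trusted drug before defining the groups. Run vehicle, drug, chloroquine and the combination, checking viability. If chloroquine prevents the fall, and drug alone abolishes phospho-S6, the loss fits faster clearance. More LC3-II with the combination than with chloroquine alone supports increased formation too. This behaviour is documented only narrowly, so assign each line from these controls.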